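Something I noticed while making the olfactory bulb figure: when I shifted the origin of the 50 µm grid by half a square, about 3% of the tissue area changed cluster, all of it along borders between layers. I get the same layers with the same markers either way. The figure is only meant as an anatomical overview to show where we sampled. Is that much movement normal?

Yes, that is normal. Squares on a border contain a mixture of two layers, so moving the grid by 25 µm tips some into the other cluster. The olfactory bulb has plenty of thin, curved layers, and 3% confined to their borders, with the same layers and markers recovered, is a reassuring result.

Keep the original grid and go ahead with the figure. Give the square size in the legend and treat the boundaries as accurate to about one square. If you like, add to the methods: "Shifting the grid origin by 25 µm changed assignments for approximately 3% of the tissue area, exclusively at layer boundaries."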